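Why might two genuine partners fail to bind in a test? A membrane protein may catch its partner on another cell only when a second copy of that partner sits beside it. Cells engineered to carry just one protein each then show no complex.

Likewise, deleting a protein's membrane-anchoring tail can abolish binding in a yeast reporter assay, possibly because the tail region makes contacts or orients it. Both tests omit a supporting part.

Exercise.

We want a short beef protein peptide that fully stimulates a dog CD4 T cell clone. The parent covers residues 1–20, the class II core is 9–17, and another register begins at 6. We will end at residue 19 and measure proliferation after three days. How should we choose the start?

Solution.

Shortening separates a binding site from its neighbours, and activity falls if they were helping. The upstream flank here corresponds to the deleted tail, so a close trim could make a good epitope seem poor.

The useful length must be learned experimentally. Limited mouse evidence shows that native residues three and four places before the core can contribute severalfold, probably by stabilising MHC binding. Glycines replace them incompletely, and removing them can cost more than register competition. For dogs, treat this as a suspicion. Start with native 5–19, reaching P-4 and keeping residue 6. Titrate it against the parent, 6–19 and 7–19, accepting a shorter version only if half-maximal dose and maximum are repeatedly preserved.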